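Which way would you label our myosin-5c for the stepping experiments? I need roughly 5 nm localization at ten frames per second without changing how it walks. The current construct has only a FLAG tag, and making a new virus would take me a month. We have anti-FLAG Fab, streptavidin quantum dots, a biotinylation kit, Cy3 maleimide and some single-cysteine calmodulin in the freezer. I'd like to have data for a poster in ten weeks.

I'd exchange Cy3-labeled calmodulin onto the lever. It is small, needs no new virus, and gives about 5 nm precision with 2,000 or so detected photons per frame in good TIRF.

- Reduce and desalt the calmodulin, react it with fivefold excess Cy3 maleimide for two hours at pH 7.2, then quench and remove free dye.
- Mix it with myosin at a few calmodulins per heavy chain, add calcium to about 1 mM free for five minutes, then add 5 to 10 mM EGTA. Clean up on FLAG resin and adjust the ratio until most spots bleach in one step.
- Image with an oxygen scavenger, 2 mM Trolox and 1 µM unlabeled calmodulin. Start near 1 µM ATP and adjust until dwells last several frames.

Check that gliding speed matches untreated motor. A lever label can give alternating short and long steps, or strides up to about 72 nm.

If bleaching limits you, use biotinylated anti-FLAG Fab with streptavidin quantum dots in excess over motor. They are brighter but bulky, and can couple motors, so they best suit a tail FLAG.

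Test for runs in the first two weeks, because single myosin-5c dimers are poorly processive on single filaments. Low salt, low ATP and fascin-bundled actin improve your chances.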